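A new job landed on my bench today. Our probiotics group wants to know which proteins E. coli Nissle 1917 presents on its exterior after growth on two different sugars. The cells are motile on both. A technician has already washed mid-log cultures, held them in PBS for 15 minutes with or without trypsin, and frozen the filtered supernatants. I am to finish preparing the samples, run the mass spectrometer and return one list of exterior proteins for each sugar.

What will the buffer-only samples actually remove? I cannot count on them to cancel secretion. In Salmonella, soluble exported FlgM can turn up only when trypsin is present, because the protease alters release or recovery. E. coli has similar flagellar export machinery, so I expect the same, although that is an inference I must check in these samples.

I will give every supernatant fresh trypsin for about 20 hours. Even then, FlgM may be missing from the controls. Spent growth medium would be different, since exported protein has time to accumulate there.

The decisive job is to sort the identifications into surface-anchored, secreted and cytoplasmic groups before looking at treatment. Secreted proteins seen only with enzyme will go on a separate sheet headed "protease-dependent recovery". Otherwise, I could report a difference in export between sugars as a change in the cell surface.

For each sugar and treatment, I will also compare those hits with elongation factor Tu and ribosomal proteins to see whether broken cells could account for them.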